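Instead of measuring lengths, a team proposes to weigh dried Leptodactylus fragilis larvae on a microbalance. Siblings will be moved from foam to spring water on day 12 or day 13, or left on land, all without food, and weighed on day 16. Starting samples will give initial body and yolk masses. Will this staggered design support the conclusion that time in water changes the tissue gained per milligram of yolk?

Let dry gain be G = eY + F, where Y is yolk consumed, e is conversion efficiency and F is any gain from feeding. Then G/Y = e + F/Y, which equals e only if F is zero.

Weighing cannot establish that. After two days in apparently clean water, these larvae have brown-filled guts, while land siblings remain yolk-packed. They probably swallow something, so F may be positive.

Therefore inspect every group's guts, and calculate e from masses taken before non-yolk contents appear. For later samples with unexplained contents, name both yolk use and incidental feeding as possible contributors.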